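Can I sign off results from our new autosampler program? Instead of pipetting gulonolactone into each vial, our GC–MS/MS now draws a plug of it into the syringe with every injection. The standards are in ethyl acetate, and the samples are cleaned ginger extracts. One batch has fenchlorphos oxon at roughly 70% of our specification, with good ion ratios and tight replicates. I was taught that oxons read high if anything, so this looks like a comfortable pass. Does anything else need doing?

Hold the batch and compare spiked ginger extract with a solvent standard, with the gulonolactone plug switched on and then off. Fenchlorphos oxon and paraoxon-methyl can come out at about half their real concentration in herbal extracts, so your 70% could be around 140%. Ion ratios and replicates can look fine throughout.

The protectant itself may be responsible when matrix is present, even as it improves compounds such as deltamethrin. Your syringe still delivers the two together. The mechanism is unproven and the evidence is narrow, which is why you need your own check.

At equivalent levels bracketing the specification, run triplicates of solvent standard (A), extract spiked after cleanup (B) and sample spiked before extraction (C). Subtract unspiked responses. A low B/A points to the calibration or protectant, while a low C/B points to the preparation. You need C/A of 70–120% with an RSD no greater than 20%.

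If the oxon fails, try injecting without the plug, calibrating in matrix or using standard addition. Confirm the fix with an independent spike at the limit, then measure the batch again.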